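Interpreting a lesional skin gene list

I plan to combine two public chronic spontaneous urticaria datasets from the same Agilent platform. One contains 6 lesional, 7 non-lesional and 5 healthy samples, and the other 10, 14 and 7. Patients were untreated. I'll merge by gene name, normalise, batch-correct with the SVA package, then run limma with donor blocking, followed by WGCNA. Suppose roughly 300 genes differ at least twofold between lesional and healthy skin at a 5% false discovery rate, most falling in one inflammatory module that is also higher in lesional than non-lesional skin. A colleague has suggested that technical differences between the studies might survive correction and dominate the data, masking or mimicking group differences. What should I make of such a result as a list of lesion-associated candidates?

A study effect mimics a group effect when the groups draw unequally on the studies, so the sample proportions are the place to start. The first dataset supplies 6 of 16 lesional samples, 7 of 21 non-lesional samples and 5 of 12 healthy samples, or about 38%, 33% and 42%. A technical offset therefore enters each group almost equally. Even an uncorrected fourfold offset, which is two log2 units, would shift the lesional versus healthy comparison by only about 0.08 log2 units, against a threshold of one. Leftover study variation could add noise and hide weaker genes, but it could hardly create 300 twofold changes. It could more easily shape a WGCNA module, since genes sharing a batch offset correlate, but such a module would track study rather than lesion status.

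Cancellation would fail if healthy skin differed from patient skin in some other way within each study, such as biopsy site, donor age or handling. Batch correction would not remove that, and it may account for some individual genes. However, the main module is also higher in lesional than non-lesional skin, a comparison that largely holds donor and collection procedure constant. An artefact would have to follow lesions in both comparisons and also resemble inflammation, which is much less likely than real inflammation in a wheal.

The result should be accepted as a credible list of lesion-associated candidates, and residual study differences are unlikely to explain it. Priority should go to module genes that also rise in the within-patient comparison and change in the same direction in each dataset analysed separately, which would answer the colleague directly. Because these are whole biopsies, the association can reflect recruited cells as well as altered expression in resident cells, and it does not establish that the genes cause the lesions.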